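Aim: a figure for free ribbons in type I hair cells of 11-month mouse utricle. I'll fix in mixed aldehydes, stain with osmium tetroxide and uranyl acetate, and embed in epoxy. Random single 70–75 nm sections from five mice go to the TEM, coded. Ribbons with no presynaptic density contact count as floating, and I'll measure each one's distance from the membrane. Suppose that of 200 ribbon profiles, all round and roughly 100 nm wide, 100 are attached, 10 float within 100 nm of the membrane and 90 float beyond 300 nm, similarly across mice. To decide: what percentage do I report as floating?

If my figure turned out wrong despite coded sections and agreement across mice, I would suspect the sectioning itself. An anchor lying above or below a 70–75 nm slice would make an attached ribbon look free, equally in every animal.

How far could that error reach? A round ribbon about 100 nm wide sits with its centre within roughly 100 nm of the membrane it is anchored to. Missing the anchor should therefore leave a profile close to that membrane, which could explain my 10 near floaters. An elongated ribbon could reach farther, but I see no elongated profiles.

To appear more than 300 nm away, an attached ribbon would need its membrane to run almost parallel to the section, just outside it. I roughly estimate that this applies to a few percent of random orientations, whereas I would need it for nearly half of all profiles. Such oblique cuts should also produce plenty of intermediate distances, and I have none between 100 and 300 nm. Missed anchors are therefore very unlikely to have created the distant population.

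I also wonder whether profile counting favours one class, since larger objects are cut more often. Both classes have the same size and shape here, so that bias should be small.

I'll report 50% of ribbon profiles as floating (100 of 200) by my stated definition, adding that 45% lie beyond 300 nm. Treating all 10 near profiles as attached would only lower the figure to 45%, so about half are free either way.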